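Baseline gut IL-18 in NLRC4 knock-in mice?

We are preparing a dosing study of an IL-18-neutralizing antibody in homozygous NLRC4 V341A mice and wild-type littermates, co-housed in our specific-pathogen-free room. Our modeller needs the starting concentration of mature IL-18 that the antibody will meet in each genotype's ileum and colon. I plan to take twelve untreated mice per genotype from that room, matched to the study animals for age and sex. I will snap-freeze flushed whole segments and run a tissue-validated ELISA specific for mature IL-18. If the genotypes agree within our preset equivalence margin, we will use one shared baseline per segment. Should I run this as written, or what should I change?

Start with what the number is for. Your modeller wants the level present when dosing begins. Two genotypes can hold the same amount of a cytokine while making and clearing it at different rates, so agreement would not show that their inflammasomes are equally active. You are not drawing that conclusion, though. A starting level is a snapshot, and frozen tissue gives you one.

Next, ask whether you are measuring the right molecule. Gut epithelium stores plenty of inactive pro-IL-18, which could hide a difference in the mature form if the assay detected both. Your ELISA is specific for mature IL-18 and validated in tissue, which addresses both that worry and interference from the extract. Snap-freezing also limits processing after collection.

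Then think about location. Homogenizing mixes the inside of cells with the fluid around them, whereas an antibody mainly reaches that fluid. This would be serious for the stored precursor, but cleavage and release of mature IL-18 are closely coupled, making it a reasonable tissue-level estimate of the target. Flushing removes luminal material that a systemic antibody would scarcely meet. Culturing explants would give you release from injured tissue over time, which is further from the requested quantity.

Finally, consider the mice. Co-housing and a clean room could narrow a genotype difference that would appear with other microbes. Your study animals live under those same conditions, however, so this is the baseline you want. Twelve per genotype is a sensible number, and the preset margin protects you from mistaking noisy data for agreement, because equivalence requires the whole confidence interval for the difference to fit inside it.

Run it as written. I am fairly confident it will give your modeller suitable starting tissue concentrations for these animals. Where the genotypes meet your equivalence criterion, use one shared baseline for that segment, as you planned.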